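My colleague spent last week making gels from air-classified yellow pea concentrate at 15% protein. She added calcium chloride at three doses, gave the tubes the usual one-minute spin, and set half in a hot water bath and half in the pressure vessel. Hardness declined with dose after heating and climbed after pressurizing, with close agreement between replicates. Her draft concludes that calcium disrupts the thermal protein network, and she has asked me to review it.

Cut the gels open and compare their interiors with both hardness and small-strain stiffness before keeping that conclusion. Calcium can turn the unset suspension into a soft solid that a short spin will not clear of air. The water bath then merges bubbles into voids, while the pressure vessel shrinks them. A sound network full of holes crushes easily, and it does so reproducibly, so close replicates offer no protection.

I would ask her to repeat the preparation as follows.

First, she should measure each suspension's loss tangent, the loss modulus divided by the storage modulus G′. Values under one signal possible air retention. She should also record pH and prepare calcium-free controls at matching pH, because calcium chloride acidifies the mix.

During setting, she should collect and weigh expelled liquid. Pressurized gels containing calcium may shed around a tenth of their mass. For a lost fraction s, protein concentration c can rise as far as c/(1 − s), which may add firmness.

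Each treatment then needs a photograph of a whole cut face, since micrographs cover too little area. It also needs G′ at 1 rad/s, taken with a roughened plate inside the linear range found by a strain sweep. Matching cores should be compressed twice for hardness and cohesiveness, the second force area over the first.

Her interpretation is plausible if G′ falls with hardness and no voids appear. If G′ holds while voids enlarge and both compression measures decline, she should report probable defects. Where G′ and hardness rise together, she can argue for reinforcement, though calcium bridging remains an inference.

Finally, if voids vary, she should try degassing first, remixing gently after centrifuging, and stirring calcium in slowly. This control has not been validated, and coarse aggregation may also soften gels, so she must verify that voids decrease and see whether hardness recovers.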